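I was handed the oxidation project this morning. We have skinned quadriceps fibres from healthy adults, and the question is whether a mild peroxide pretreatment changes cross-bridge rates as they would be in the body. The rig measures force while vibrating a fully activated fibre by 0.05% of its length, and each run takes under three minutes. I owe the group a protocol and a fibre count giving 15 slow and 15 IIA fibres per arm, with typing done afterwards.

My first instinct is to run cool or triple the count, since fast fibres supposedly fall apart when warm. But that reputation seems tied to protocol. With secured ends, a cold first contraction and movements this small, both types should tolerate three minutes at 37°C, with about one in twenty excluded. A cool bath could also change the treatment effect I am after.

I will adopt the precautions together, since their separate contributions are unknown. That means clipping onto glutaraldehyde-fixed ends and using 5 mM ATP, 15 mM creatine phosphate and creatine kinase. I will activate once at 15°C, relax, restore sarcomeres to 2.65 µm and warm over 1–2 minutes while relaxed. The recipe also contains 1 mM dithiothreitol, which could undo some oxidation. If I omit it, I must recheck survival.

Slow fibres, at around 35%, set my count. I get 15/(0.95 × 0.35), or 46 per arm, and 49 allowing 12% losses.

The evidence is narrow and does not cover oxidised fibres. I will log poor fits and tension losses above 10% by arm and type, and examine my fixation first if controls fail often.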